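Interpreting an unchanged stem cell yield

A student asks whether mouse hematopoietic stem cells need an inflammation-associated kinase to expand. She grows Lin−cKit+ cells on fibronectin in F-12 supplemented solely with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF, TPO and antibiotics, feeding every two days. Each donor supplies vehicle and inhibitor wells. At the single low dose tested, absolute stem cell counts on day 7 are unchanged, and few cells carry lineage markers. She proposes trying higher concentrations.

A negative result of this kind deserves suspicion when it comes from an albumin-containing medium such as SFEM. Such media promote differentiation and inflammatory cytokine release, and they can conceal a need for basal interferon signaling even at high inhibitor doses. This student's cells, however, already grow without albumin in polyvinyl alcohol, which keeps those cytokines low. The scarcity of lineage-positive cells agrees with that. She has no reason to change medium, and a dose series is the right next step.

She should split each donor's cells across vehicle and several increasing concentrations, holding solvent constant and replenishing drug at each feed. Phosphorylation of a known substrate will show whether the kinase is blocked. On days 3 and 7, she counts absolute Lin−Sca-1+cKit+CD150+CD48− cells and divides each treated count by that donor's vehicle count.

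If yield falls, she takes the lowest effective dose and confirms with a second inhibitor. If the ratio stays tightly around one despite full inhibition, she can report that the kinase's activity is unnecessary for phenotypic expansion under these conditions.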